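To measure cargo in virus-like delivery particles, we can tag it and let the tag complete a light-emitting enzyme. Unfortunately, particles with no tag may glow as well, possibly because their own proteins weakly stand in. Particle-free medium won't reveal that. Take away the entire package, and you can't say which part mattered.

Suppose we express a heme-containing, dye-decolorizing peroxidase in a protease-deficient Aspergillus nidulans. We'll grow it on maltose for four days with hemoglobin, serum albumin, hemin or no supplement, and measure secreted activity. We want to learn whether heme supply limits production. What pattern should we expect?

Think of hemoglobin as the particle and heme as its tag. The protein could raise activity by itself, making heme look scarcer than it is. So I'd suspect a large gain with hemoglobin, perhaps with none from hemin.

You might expect albumin to serve as our untagged particle, but it's a different protein altogether. With manganese peroxidase in Aspergillus niger, it gives just a fraction of hemoglobin's boost and can falsely suggest heme limitation. Heme-free soy and milk can deliver the full boost, even with the protease regulator prtT deleted. Laboratories disagree, and ours is another species, so we must look. Add cultures with 5 g/L soy protein and 7.5 g/L skim milk, and prepare the hemin fresh. If protein explains the gain, one of those cultures should rival hemoglobin.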